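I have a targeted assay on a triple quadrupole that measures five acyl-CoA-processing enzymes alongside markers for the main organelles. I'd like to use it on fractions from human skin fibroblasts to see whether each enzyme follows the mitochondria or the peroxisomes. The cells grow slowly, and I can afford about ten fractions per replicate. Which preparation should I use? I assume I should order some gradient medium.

Try differential centrifugation first. After gentle, detergent-free lysis, take nine successively harder spins, reaching 120,000 × g, plus the supernatant. Compare sum-normalised profiles with your markers. Even impure pellets can distinguish your organelles, probably by size, whereas 8–18% iodixanol may band them close together. (Denser iodixanol after pelleting does resolve them in mouse liver, where peroxisomes band denser.) The likelier confusions are peroxisome/ER, ER/plasma membrane and lysosome/mitochondrion. Evidence in cultured cells is narrow and laboratories disagree, so run your marker panel on one trial preparation first.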